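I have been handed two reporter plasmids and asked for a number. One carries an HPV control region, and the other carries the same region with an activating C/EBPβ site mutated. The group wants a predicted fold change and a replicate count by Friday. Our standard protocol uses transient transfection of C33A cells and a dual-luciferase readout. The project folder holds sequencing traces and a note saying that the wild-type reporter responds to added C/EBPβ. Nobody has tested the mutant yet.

A difference between these plasmids arises only when a cell puts the right isoform on the site and supplies the coactivators it needs. So my prediction depends on the host. For C33A, I should write down a ratio near 1. For HeLa I would expect about 0.25, and for primary keratinocytes about 0.25 to 0.4. C33A largely lacks the SWI/SNF ATPases BRM and BRG1, which might be why, although showing that would take a rescue experiment.

Does the note in the folder change anything? No, because surplus LAP, the activating isoform, stimulates the promoter even in C33A, perhaps by an indirect route. More replicates cannot reveal a contribution that the site isn't making.

First, then, I'll check BRM and BRG1 expression in our lines and blot for LAP against inhibitory LIP. Next I'll pilot the pair in C33A and HeLa together, with keratinocytes if I can get them. The evidence is narrow and other labs don't all agree, so I need to see the pattern in our stocks. My positive control will be a known activating-site mutant. A repressive-site mutant won't do, since repression can survive in C33A.

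I'll use 25, 50, 100 and 200 ng of reporter per well in 96-well plates, with constant normalizer. My readout will be the area under the normalized curve, relative to wild type in the same cells.

Only then can I give replicate counts, one per cell type. For 80% power at two-sided 5%, I need roughly 8(s/d)² + 2 independent experiments, where s is the pilot standard deviation of the log2 ratio and d is my target log2 effect. For C33A, I'll fix an equivalence margin in advance and see whether the 90% confidence interval fits within it.

Finally, I'll attribute a null to cell type only if the mutation abolishes binding in vitro and these same plasmids separate in responsive cells.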